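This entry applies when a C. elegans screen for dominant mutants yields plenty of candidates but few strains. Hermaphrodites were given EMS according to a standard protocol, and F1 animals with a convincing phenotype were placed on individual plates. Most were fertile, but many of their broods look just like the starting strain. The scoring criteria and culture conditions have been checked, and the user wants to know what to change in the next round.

Check the parents' age at exposure. Because EMS lesions can take several divisions to become mutations, late treatment probably creates mosaic F1s with affected bodies and unaffected germlines. Picking more candidates leaves that cause in place.

Repeat with synchronized larvae at about L2, accepting L1 to L3, so that fixation occurs within the parent. Large jackpots are uncommon even this early. Exclude adults and preferably L4s, although the evidence on L4s is less secure. Confirm the remedy by checking that a greater share of fertile candidates now produce mutant F2.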